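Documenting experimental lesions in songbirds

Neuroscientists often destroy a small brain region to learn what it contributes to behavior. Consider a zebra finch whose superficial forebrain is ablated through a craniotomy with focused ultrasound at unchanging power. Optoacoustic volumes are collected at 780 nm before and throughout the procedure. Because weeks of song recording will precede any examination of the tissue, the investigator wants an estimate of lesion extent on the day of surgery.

The customary approach equates the strongest signal gain with the worst damage, but this can overlook the lesion's center. Coagulation makes brain more scattering and probably lowers the fluence there. The center may thus fade during continued heating while its margins remain bright.

Damage is better recognized from this reversal. Voxels are expressed as fractional changes from their 10 s baseline medians, and those falling from the outset are excluded. The remainder are averaged in 0.25–0.5 mm shells about the focus, with r = √(x² + y² + (z/h)²) for beam axis z and axial-to-lateral focal ratio h. The innermost reversal dates the probable onset.

Each shell is fitted with A(1 − exp(−t/τ)) during sonication alone. An above-noise, interrupted rise with R² < 0.95 indicates a lesion. When motion interferes, a slope below −5% per second is a tentative substitute. The outermost affected shell's two radii give a rough volume range through V = (4/3)πhr³.

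Experience across laboratories is inconsistent. Investigators should first establish the signal's direction in finches, confirm stable control regions, and calibrate both thresholds against promptly collected histology.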